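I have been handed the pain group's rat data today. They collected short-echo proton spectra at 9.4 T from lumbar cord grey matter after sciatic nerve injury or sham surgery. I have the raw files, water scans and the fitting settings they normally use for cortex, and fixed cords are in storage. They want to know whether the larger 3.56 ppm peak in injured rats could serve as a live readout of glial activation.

I should open their basis set first and look for glycine. In mouse lumbar grey matter it appears to dominate this peak, and it is a major spinal transmitter in rats too. If the cortex settings omit it, the software may pass its signal to the overlapping myo-inositol multiplet.

I will fit both from the beginning, with templates matched to their sequence, going out to 4.2 ppm. My cutoff will be a Cramér-Rao bound of about 15%, and I will list how many rats meet it in each arm. Myo-inositol could well be the one that fails, in which case I cannot say whether it changed. I would want its 4.06 ppm signal to rise before giving it the credit. Ratios can wait until I have checked creatine against water.

I am borrowing from limited evidence in mouse autoimmune encephalomyelitis, so I cannot assume glycine rises after nerve injury. I will compare residuals at 3.45–3.65 ppm with and without it, and request phantoms and some 30 ms scans, where glycine should outlast myo-inositol.

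The peak alone cannot answer their glial question. I will ask them to stain those stored cords.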